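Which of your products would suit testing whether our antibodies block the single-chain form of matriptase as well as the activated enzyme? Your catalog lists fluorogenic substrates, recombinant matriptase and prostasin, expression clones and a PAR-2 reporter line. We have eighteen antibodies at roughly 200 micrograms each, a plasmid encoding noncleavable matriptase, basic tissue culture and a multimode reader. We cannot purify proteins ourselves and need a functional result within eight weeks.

We recommend the PAR-2 reporter line with expression clones for full-length wildtype prostasin and HAI-1, which limits background signaling. Noncleavable matriptase probably needs prostasin anchored in the membrane, so soluble prostasin can leave you with no signal to block. Add recombinant matriptase and a fluorogenic substrate to test the activated enzyme.

1. In weeks 1 to 3, cotransfect equal amounts of your plasmid, prostasin and HAI-1, and confirm signal above wells lacking matriptase, ideally including catalytically dead matriptase. Add HAI-2 plasmid if background is still high.
2. Meanwhile, titrate the antibodies against about 1 nM recombinant matriptase.
3. In weeks 4 and 5, screen cells in triplicate at 30 µg/ml, adding antibody from transfection onward. With 100 µl wells and one medium change, this uses 18 µg each.
4. Use the remaining weeks to titrate hits, with isotype and PAR-2 agonist controls.

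Remove any azide with a desalting spin column before treating cells.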